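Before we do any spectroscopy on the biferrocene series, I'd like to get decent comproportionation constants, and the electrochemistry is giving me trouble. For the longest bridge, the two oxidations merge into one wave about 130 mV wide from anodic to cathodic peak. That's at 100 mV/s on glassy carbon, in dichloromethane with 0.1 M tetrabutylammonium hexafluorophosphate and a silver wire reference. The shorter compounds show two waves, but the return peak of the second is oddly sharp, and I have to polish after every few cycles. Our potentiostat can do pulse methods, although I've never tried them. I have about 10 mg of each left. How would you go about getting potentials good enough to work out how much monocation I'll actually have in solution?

I'd switch to 0.05 M tetrabutylammonium tetrakis(pentafluorophenyl)borate. The sharp return peak and fouling suggest your dications precipitate as hexafluorophosphate salts. This anion should keep them dissolved and widen the splitting. Because that changes Kc, use the same medium for spectroscopy.

Use 0.5 mM in 3 mL, about 1 mg, and try square wave at 25 mV amplitude, 2 mV steps and 15 Hz. Compensate for resistance and add decamethylferrocene last as your reference. If the waves still overlap, fit two one-electron steps, since your 130 mV includes resistive drop. If you must keep hexafluorophosphate, try 0.1 mM to limit deposition.

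At 25 °C, log Kc is the splitting divided by 59.2 mV. With one equivalent of oxidant, the monocation fraction is √Kc/(2 + √Kc), giving 78% at 100 mV.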